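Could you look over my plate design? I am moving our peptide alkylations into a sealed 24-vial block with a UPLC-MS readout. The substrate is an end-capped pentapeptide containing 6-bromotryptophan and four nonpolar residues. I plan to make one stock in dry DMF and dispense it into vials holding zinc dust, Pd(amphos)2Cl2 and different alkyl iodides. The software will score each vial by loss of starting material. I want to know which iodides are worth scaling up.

Change the stock solvent before you fill the block. Such a hydrophobic peptide may dissolve poorly in neat DMF, and poor solubility goes with stalled coupling and heavy debromination. Every vial would share that handicap, and a suspension would also dispense unevenly.

Make the stock in anhydrous, argon-degassed 3:2 DMF/DMSO, and confirm that it dissolves at your working concentration. DMSO brings the peptide into solution and the coupling tolerates it, but it works best as the minor component. These proportions rest on little evidence, so first compare 3:2 with 3:1 in two vials using one iodide.

Use the better mixture throughout, with 4.4 equivalents of acid-washed, dried zinc, 10 mol% catalyst and four equivalents of iodide. Stir vigorously under argon at 40 °C for 24–48 hours.

Change the scoring too, because debromination also consumes starting material. At 220 nm, integrate product, bromide and the debrominated peptide, which lies 78 Da below the bromine-79 starting mass. Rank the iodides by their share of product.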